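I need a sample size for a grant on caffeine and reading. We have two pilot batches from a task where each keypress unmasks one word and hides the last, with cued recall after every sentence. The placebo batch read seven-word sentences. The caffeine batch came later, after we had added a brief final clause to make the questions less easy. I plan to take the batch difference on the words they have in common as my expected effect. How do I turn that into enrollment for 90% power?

A calculation from that difference could leave your trial badly underpowered. Extending sentences can by itself reduce time on the original words by around a quarter, including words well before the new clause. You could be crediting caffeine with that speedup. Since treatment and length changed together, no model of these pilots can separate them.

1. Plan randomized caffeine and placebo arms with sentences of equal length. Base power on the smallest effect worth detecting. With d as that difference in log time and s as the standard deviation of participants' mean log times within a batch, you need approximately 21 × (s/d)² people per arm for 90% power at two-sided 0.05. Refine this by simulation with item variation.
2. If you need to explain the pilots, randomize length under placebo, ideally within participants too. Include a display without length cues to examine the untested possibility that seeing more blanks makes readers hurry.
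3. In those new data, fit common words with log(RT) ~ length * trial + (1 | participant) + (1 | item), plus supported slopes. Set short to −0.5 and long to +0.5, and z-score trial. Length changes time by 100 × (exp(b) − 1) percent, where b is its coefficient. Avoid within-person residuals, which remove group differences.
4. Confirm the estimate without words that once ended the sentence or now directly follow inserted material.
5. Track recall over the session with a mixed logistic regression. Some acceleration is expected. It suggests practice if accuracy climbs and lost engagement if accuracy drops.
6. Fix the number of trials, fillers and probe proportions across arms, because readers tune their pace to the questions. This is a smaller concern than length.

Do not rescue the pilots by deducting a quarter. That figure has only narrow, nonrandomized support, and it is unconfirmed for mixed-length lists, verbatim recall or syntactically difficult additions.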